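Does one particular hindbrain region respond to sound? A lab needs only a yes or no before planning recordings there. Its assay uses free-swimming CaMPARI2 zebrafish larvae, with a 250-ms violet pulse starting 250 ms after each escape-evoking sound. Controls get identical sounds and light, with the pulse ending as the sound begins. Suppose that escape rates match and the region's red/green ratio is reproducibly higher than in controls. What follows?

Conversion requires light and high calcium together. Both groups receive equal light, so dividing the region's ratio by the control median compares activity after the sound with activity before it. A value reproducibly above one therefore indicates a response.

Onset matters when a stronger, more uniform hindbrain escape map is wanted. Then 750 ms is the default, checked against 250 ms because labs' findings differ. Here the question is only yes or no, and a larger signal later could not undo the enrichment already present. Call the region sound-responsive and plan the recordings.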